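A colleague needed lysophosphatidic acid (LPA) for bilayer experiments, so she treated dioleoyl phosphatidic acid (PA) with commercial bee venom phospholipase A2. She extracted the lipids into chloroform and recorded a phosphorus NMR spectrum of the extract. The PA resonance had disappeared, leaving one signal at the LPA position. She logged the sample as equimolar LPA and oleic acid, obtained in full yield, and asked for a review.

Most people would first collect more scans to look for minor peaks, but phosphorus NMR cannot detect a lipid that has lost its phosphorus. Bee venom enzyme preparations can carry apparent phosphatase activity, turning some LPA into monoolein. That stays in the chloroform while the phosphate washes out, so her spectrum proves neither yield nor composition. She should assay the extract's phosphorus against the input, then run TLC beside monoolein in hexane/diethyl ether/acetic acid (60:40:1) and stain with primuline. Meanwhile, the log should read "crude LPA with oleic acid and possibly monoolein."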